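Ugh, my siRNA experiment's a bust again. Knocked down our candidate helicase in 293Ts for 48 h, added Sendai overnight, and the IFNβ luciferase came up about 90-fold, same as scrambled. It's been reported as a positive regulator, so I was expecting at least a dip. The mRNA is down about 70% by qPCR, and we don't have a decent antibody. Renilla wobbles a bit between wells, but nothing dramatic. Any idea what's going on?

My best bet is that overnight Sendai is saturating the reporter. With a strong stimulus and hours for luciferase to accumulate, a partial defect easily disappears. Run a virus dilution series, say 1, 3, 10, 30 and 100 HAU/ml, and read at 6 to 8 hours as well as overnight. Compare the siRNAs where scrambled gives about a third of its maximum.

Put RIG-I or MAVS siRNA on the same plate. If that barely dents your usual overnight signal, the assay couldn't have shown your helicase's effect either.

The next suspect is leftover protein, since 30% of the mRNA may be plenty, especially if the protein is stable. Try two independent siRNAs at 10 to 20 nM for 72 hours, adding the reporters a day before infection. Without an antibody, knockdown of a tagged construct is a useful check, provided it contains the target sites, though it won't tell you how long the endogenous protein lingers. Save parallel wells for IFNB1 qPCR at 6 hours, which is often more revealing than luciferase. The Renilla wobble sounds normal.

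If the control drops and your candidate still doesn't, try transfected 5′-triphosphate dsRNA or a C- or V-deficient Sendai strain, in case wild-type virus is masking a partial contribution. Add IL6 to the qPCR too, since NF-κB can weaken while IFNβ holds up. Then move to CRISPR, which you can verify by sequencing. A negative there across stimuli and readouts would suggest the helicase is redundant in 293Ts, so check which cells and stimulus the original report used.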